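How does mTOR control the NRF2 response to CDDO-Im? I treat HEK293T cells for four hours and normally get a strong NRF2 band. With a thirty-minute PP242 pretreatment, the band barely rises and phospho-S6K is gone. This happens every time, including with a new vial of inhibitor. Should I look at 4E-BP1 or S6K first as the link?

All your evidence comes from one compound. PP242 can suppress NRF2 accumulation in these cells even though Torin1, rapamycin and starvation spare it, so neither protein may be the link. Not every lab agrees, so check with CDDO-Im. Run those treatments beside PP242 and vehicle, each with and without activator, and compare the loading-normalized increases. Prioritize Torin1, a chemically distinct active-site inhibitor, dosed to match PP242 on phospho-S6K and phospho-4E-BP1. If induction survives everything except PP242, suspect another target. If Torin1 also blocks it, confirm mTOR's role genetically.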